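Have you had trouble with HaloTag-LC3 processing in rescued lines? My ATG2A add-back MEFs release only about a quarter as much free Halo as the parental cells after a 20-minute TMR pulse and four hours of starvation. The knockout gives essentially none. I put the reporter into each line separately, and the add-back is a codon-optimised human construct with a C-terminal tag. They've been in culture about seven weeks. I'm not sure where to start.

I'd start with expression of the reporter and the add-back, since the knockout and parental results suggest the assay itself works.

- Reporter levels may differ because the lines were made separately. Calculate free Halo divided by free plus full-length Halo in each lane, and compare pulse-only samples. If the gap disappears, the rescue is fine. High expression can also lower the processed fraction, so sort for matched TMR intensity if levels differ greatly.
- Some cells may have lost ATG2A over seven weeks. Stain for the tag and p62, looking for negative cells with large aggregates. If you find them, thaw an early vial, reselect or sort.
- ATG2A may be overexpressed, which codon optimisation can encourage. Blot for it, remembering that antibodies may recognise human and mouse protein unequally, and compare low and high expressers.
- The C-terminal tag may impair function. If expression is uniform and modest, compare untagged and N-terminally tagged versions. The species difference is a less likely cause.

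Requantify your existing gels today, then do the staining. If you need to rebuild, put the add-back into the knockout reporter line so that reporter levels match. Should untagged protein still rescue only partly, try another clone or, if this is an ATG2A/B double knockout, restore ATG2B too.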